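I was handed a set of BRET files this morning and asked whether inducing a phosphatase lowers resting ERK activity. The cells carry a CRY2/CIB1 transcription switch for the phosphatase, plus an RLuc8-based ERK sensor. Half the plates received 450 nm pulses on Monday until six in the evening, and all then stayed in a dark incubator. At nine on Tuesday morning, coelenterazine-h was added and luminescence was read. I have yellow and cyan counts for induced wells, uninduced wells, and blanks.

Does the blue light matter? It would if I were stimulating during the recording, since light near 440 nm can dim RLuc8/coelenterazine-h emission and inflate yellow/cyan for a couple of minutes. Then I would want a 100 ms pulse at 490 nm. But these lamps went off fifteen hours before the substrate went in, so that effect cannot reach my readings, and 450 nm was fine.

I'll subtract the blanks from each channel, calculate yellow/cyan per well, and compare induced with uninduced cultures across biological replicates, just as I normally would.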